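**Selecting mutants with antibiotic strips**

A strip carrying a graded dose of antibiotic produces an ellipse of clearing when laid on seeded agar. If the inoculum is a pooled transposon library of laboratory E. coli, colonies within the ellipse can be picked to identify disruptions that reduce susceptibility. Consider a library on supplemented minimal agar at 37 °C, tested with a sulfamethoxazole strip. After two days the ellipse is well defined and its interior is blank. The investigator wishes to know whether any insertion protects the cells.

These plates cannot yet answer the question. The outline is drawn by cells experiencing little drug, whereas sulfonamide-resistant mutants within it may be slowed enough to stay invisible for several more days. The 48-hour reading that suits other antibiotic classes therefore misses them. Record the blank ellipse as inconclusive and score on day seven, against parent-only plates of equal age. Because a week is a provisional endpoint, confirm that the surplus of library colonies has reached a plateau. An ellipse still blank then shows only that resistance was not detected under these conditions.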